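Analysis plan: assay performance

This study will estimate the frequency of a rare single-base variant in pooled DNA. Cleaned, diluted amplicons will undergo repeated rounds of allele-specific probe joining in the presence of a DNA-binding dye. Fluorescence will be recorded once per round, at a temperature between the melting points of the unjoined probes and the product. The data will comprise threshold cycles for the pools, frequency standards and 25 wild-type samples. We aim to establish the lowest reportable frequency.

Conventional validation accepts any read duration that gives good efficiency and linearity, but neither reveals false ligation during the read. This apparently continues above probe Tms, and ten extra seconds may worsen limits roughly threefold. We will therefore use the shortest reliable hold and give one probe per strand a lower Tm (65–67°C against 69–70°C). As supporting evidence is limited, every timing change will prompt recalculation of 10^((m − k × s − a)/b). Here m and s are the wild-type Ct mean and standard deviation, a and b are the intercept and slope of Ct against log10(frequency), and k is 3 for detection or 10 for quantification.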